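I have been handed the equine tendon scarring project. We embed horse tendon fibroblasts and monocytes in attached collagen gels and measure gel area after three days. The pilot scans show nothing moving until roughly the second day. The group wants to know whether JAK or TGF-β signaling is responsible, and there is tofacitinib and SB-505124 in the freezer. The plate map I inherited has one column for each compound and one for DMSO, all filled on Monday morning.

What would I conclude if the tofacitinib column contracted normally? I could only say that Monday's dose had failed. In fibroblast–monocyte gels, this drug can appear inactive when given at setup yet block most contraction when first given a day later. SB-505124 can have the opposite timing. Above all, then, I need wells that see no inhibitor until Tuesday.

I am tempted to top up daily instead, but that assumes the drug merely fades. The cells might adapt, or early exposure might alter the monocytes. The cause is unknown, so I will keep repeated dosing as a separate arm.

1. I will cast drug-free 250 µL gels in 48-well plates, with about 200,000 fibroblasts and one million monocytes apiece. They set for 1 h at 37°C, and adding 750 µL medium starts the clock.
2. Each horse gets triplicates for vehicle, each drug at 0 h, each drug at 24 h, and tofacitinib at both times. Fibroblast-only gels should stay uncontracted.
3. I will use 1 µM tofacitinib and 5 µM SB-505124. With the gel included, each well holds 1 mL, so I add 10 µL of 100 µM or 500 µM solution, respectively. Undosed wells get matched vehicle each time. The medium stays in place to retain secreted factors.
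4. I will scan daily and confirm that vehicle gels are still full size before Tuesday's addition.
5. At 72 h, percent contraction is 100 × (uncontracted area − final area) / uncontracted area. I will average triplicates and pair by horse, with delayed tofacitinib versus vehicle as my main JAK test.

If delayed dosing works and double dosing fails, I will suspect early exposure itself. If both work but the single early dose fails, fading activity becomes more plausible.

The evidence for these timings is narrow, and horse cells may differ. Before reporting a negative, I will check phospho-STAT3 suppression in spare gels and try other times within the lag.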